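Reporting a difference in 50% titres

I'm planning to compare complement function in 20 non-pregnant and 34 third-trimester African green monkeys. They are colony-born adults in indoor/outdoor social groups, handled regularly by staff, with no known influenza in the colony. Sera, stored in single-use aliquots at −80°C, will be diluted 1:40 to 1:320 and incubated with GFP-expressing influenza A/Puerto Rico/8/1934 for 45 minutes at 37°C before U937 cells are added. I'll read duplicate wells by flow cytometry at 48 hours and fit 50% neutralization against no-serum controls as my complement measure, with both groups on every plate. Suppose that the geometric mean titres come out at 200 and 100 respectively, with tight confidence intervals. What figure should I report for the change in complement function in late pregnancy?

A titre of 100 against 200 means I need 1% pregnant serum to do what 0.5% non-pregnant serum does. Both values lie inside my dilution series, so I am interpolating them.

Could something other than complement be responsible? Handlers can transmit influenza, but PR8 is antigenically distant from recent strains, and exposure would probably give scattered high titres rather than two tight groups. PR8's sparsely glycosylated haemagglutinin also makes it relatively resistant to collectins. An independent inhibitor would have to work at 1% serum or less across most animals, which seems less likely than natural antibody recruiting complement.

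Does complement run out? C3 is roughly 5 µM in serum, leaving about 25 nM at 1:200, whereas even 100 million virions per millilitre is only about 0.2 pM. Bulk consumption by virus should therefore be negligible. Dilution does slow the cascade, and the alternative pathway contributes little beyond 1:40, so I am mainly measuring classical activation over 45 minutes. That also depends on natural antibody, which pregnancy could lower alongside complement. The titre captures their combined activity and cannot tell me that any one component has halved.

I would report a twofold reduction, or a 50% lower neutralizing titre in late pregnancy, giving the ratio of 0.5 with its confidence interval. The likeliest reading is halved complement-mediated neutralization of PR8 per volume of serum. I would support that label by showing that a subset loses activity after 30 minutes at 56°C and regains it with antibody-depleted complement.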